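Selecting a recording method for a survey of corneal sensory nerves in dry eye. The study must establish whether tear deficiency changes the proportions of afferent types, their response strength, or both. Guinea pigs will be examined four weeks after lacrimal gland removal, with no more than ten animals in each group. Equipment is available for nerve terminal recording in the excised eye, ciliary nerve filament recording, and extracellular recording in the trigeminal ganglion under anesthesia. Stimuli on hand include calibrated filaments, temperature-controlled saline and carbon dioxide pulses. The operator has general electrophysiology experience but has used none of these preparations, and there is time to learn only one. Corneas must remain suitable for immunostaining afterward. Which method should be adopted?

Adopt ciliary nerve filament recording in the excised eye. It samples mechanonociceptors, polymodal nociceptors and cold receptors while leaving the cornea free for all three stimuli.

1. Practice on spare eyes until yields are steady, retaining a long nerve stump. Superfuse with carbogenated physiological saline at 34°C.
2. Search every filament with both touch and cooling, blind to treatment.
3. Record baseline firing, mechanical threshold, cooling to 20°C, then a 30-second pulse of about 98% carbon dioxide, with several minutes between tests. Fix classification rules beforehand, since cold receptors can also respond to carbon dioxide.
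4. Aim for five to ten units per animal and analyze with animal as a random effect. Expect to detect only large shifts in proportions, which will describe recordable fibers rather than all axons.
5. Limit sessions to a consistent three or four hours, avoid noxious heat and fix promptly. Confirm staining quality on practice corneas.

Nerve terminal recording is better if cold receptors become the main question, but it favors them too strongly for a survey, and the pipette obstructs stimulation. Ganglion recording is preferable when intact circulation and tear film are essential, but yields few units and adds anesthetic effects.

Confirm reduced tearing with phenol red threads before recording, so that incomplete surgery cannot masquerade as a negative result.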